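Hydrochloric acid is supposed to unmask a protected group and leave everything else alone. I read that on very electron-rich brominated rings it can also remove bromine or substitute chlorine, probably by reversing the bromination. Proton NMR can miss the swap.

Reverse transcriptase is likewise meant just to copy RNA. Yet in libraries capturing RNA starts, an unblocked primer yields byproducts that behave like real tags, possibly because the enzyme runs along it and switches templates. Both procedures seem to find a second substrate and produce a plausible fake.

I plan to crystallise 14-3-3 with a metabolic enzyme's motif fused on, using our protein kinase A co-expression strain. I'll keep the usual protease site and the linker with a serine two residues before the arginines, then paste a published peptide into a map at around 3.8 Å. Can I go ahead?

I too am counting on a reactive step to choose one site, when any susceptible neighbour may react. My kinase matches the acid or the copying enzyme, and my linker matches the bromine or the primer. Pasting would conceal a substitution, giving me the wrong register and direction.

Specifically, that linker serine can apparently be phosphorylated and bind 14-3-3 back to front, though I can't say how commonly. I'll swap every linker serine and threonine for glycine or alanine. Before accepting a model, I'll trace from the conserved C-terminal tryptophan, count residues to the phosphate, and compare identical refinements in both directions.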